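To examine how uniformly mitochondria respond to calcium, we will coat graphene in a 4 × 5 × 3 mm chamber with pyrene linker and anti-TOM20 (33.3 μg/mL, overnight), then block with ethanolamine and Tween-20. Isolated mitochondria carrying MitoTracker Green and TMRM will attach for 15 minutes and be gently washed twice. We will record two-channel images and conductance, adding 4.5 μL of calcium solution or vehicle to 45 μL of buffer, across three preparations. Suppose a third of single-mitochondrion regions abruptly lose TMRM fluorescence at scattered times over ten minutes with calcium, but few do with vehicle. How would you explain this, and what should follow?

I start by following the TMRM. It accumulates in polarized mitochondria, so its signal can vanish through depolarization, bleaching or departure of the whole organelle. Bleaching and re-equilibration after washing should be gradual and shared with vehicle, as should the 9% dilution. Detachment would be abrupt, but would remove MitoTracker Green too, so I can check every event. Graphene quenches only within tens of nanometres, too short a range to darken a whole mitochondrion.

Then I follow the calcium. It enters through the uniporter and accumulates until each mitochondrion reaches its own threshold for permeability transition, releasing the dye. That fits sudden losses at scattered times. Illumination might lower the threshold, but the quiet vehicle runs argue against it being sufficient alone.

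Where green fluorescence stays put, I would read this as heterogeneous calcium-induced depolarization, most likely through permeability transition pore opening. The third describes the attached, initially polarized population at this dose and duration. Next I would test cyclosporin A, which should delay or reduce events, and Ru360, which should suppress them, then compare time-to-event curves across free calcium concentrations. I'd finish each run with uncoupler to define complete depolarization, and interpret conductance against mitochondria-free chips, since calcium itself can gate graphene.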